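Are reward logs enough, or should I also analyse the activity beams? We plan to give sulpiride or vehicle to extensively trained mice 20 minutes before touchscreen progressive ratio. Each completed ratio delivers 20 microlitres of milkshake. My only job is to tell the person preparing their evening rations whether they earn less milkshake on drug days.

Judging a drug by a well-drilled task often calls for caution. Learned, cued responses can persist under mild dopamine antagonism while unprompted movement declines, probably because training makes them less vulnerable. With sulpiride, mice can reach their usual breakpoint while crossing the beams less often, and yours may well do so.

This only misleads when someone stretches normal performance into a claim that the drug did nothing or that movement was normal. Your question stops at milkshake earned. A mouse that completes ten ratios gets 200 microlitres however little it roams between them, so no beam result could alter your answer.

Use the logs. Multiply rewards by 20 microlitres and compare each mouse's drug and vehicle totals.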